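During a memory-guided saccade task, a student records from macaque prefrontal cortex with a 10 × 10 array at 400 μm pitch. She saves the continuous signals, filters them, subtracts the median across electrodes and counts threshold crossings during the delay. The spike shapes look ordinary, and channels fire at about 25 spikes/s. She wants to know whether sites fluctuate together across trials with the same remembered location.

**1. Why might her counts overstate neural correlation?**

Background shared by groups of electrodes survives median subtraction and can produce joint crossings without spoiling spike shapes. For Poisson-like counts with artifact fraction c, r_observed ≈ c + (1 − c)r_true. Just 5% contamination would nearly double a true value of 0.05.

**2. What should she change?**

She should whiten across electrodes before detecting anything. With preprocessed voltage X and covariance EΛEᵀ, she computes W = E(Λ + εI)^(−1/2)Eᵀ, where ε stabilizes tiny eigenvalues. She then identifies events above 3σ in magnitude in WX and recalculates the covariance from X without them, so that spikes are not treated as background. She transforms the full recording with the updated W and detects troughs, beginning at −6σ.

**3. How can she tell whether it helped?**

The supporting evidence is slim, so she should compare both versions herself. Coincidences within ±0.5 ms should approach chance, here 25 spikes/s × 1 ms = 2.5%, with rates and waveforms largely preserved. Lower correlations alone prove little, since losing spikes also produces them.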